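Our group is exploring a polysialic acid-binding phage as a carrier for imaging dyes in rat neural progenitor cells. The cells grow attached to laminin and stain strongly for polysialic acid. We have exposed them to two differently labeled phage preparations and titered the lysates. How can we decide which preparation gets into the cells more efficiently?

Such titers arise from two pools, the phage released from inside the cells and the phage still clinging to their surface sugar. A stickier preparation can therefore seem the better carrier. Acid may damage your progenitors without emptying the outer pool, and protease treatment inactivates it incompletely.

Draw that pool off with dissolved receptor. Following two rinses in medium, incubate with 1 mg/mL polysialic acid in medium for three successive five-minute periods at 37 °C in 5% CO₂, replacing the liquid each time. Wash five times with PBS, detach, pellet and wash twice more. For each preparation, titer a lysed sample alongside a matching unlysed one. Subtract the unlysed value, which must be minor, and compare the differences at equal input and cell number.

This approach rests on a single phage and neuroblastoma line, so validate it in your progenitors. Cells loaded at 4 °C should fall to background after stripping, and both preparations should withstand your lysis buffer. Remember that plaques reveal only carriers that remain infectious.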